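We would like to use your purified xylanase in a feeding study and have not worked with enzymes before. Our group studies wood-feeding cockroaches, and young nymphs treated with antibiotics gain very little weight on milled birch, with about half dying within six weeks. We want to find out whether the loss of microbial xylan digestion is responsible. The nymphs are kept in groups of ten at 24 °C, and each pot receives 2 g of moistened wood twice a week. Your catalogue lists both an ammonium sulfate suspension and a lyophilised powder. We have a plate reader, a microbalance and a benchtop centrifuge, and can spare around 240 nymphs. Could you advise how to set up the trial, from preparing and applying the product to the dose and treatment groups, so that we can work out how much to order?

Choose the lyophilised powder, since ammonium sulfate adds salt and nitrogen that could affect growth. Dissolve it at about 1,000 units/ml in the datasheet buffer and freeze single-use aliquots. At each feed, dilute it into the water used to moisten the wood, keeping liquid and buffer amounts equal across pots.

I would give four pots each to antibiotic-treated nymphs with buffer, high enzyme or heat-inactivated high enzyme. Give three each to untreated nymphs with buffer and to treated nymphs with low enzyme, 5% xylose by wood weight, or bovine serum albumin (BSA) matching the high dose's protein mass. Try 10 and 100 units per gram as starting doses. Even a little accessible protein may feed nymphs with poor digestion, so inactivated enzyme could partly rescue them. BSA checks for this, while xylose tests whether they can use the released sugar. Record survival and mean weight weekly for six weeks, treating each pot as one replicate. At these numbers, survival alone could miss a partial rescue.

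Four pots need 96 g of wood over twelve feeds, so the three enzyme groups require about 20,000 units altogether. Order 30,000 to cover pilots and losses.

Before committing nymphs, hold treated wood at 24 °C for four days, spin down water extracts and measure reducing sugars by DNS assay at 540 nm. Include buffer and enzyme boiled for 20 minutes to confirm inactivation. If little sugar appears, mill finer or raise the dose, since intact birch resists digestion.

Better rescue by active enzyme than by both protein controls would support your hypothesis. Failure would not exclude it, because microbes also ferment the sugars and supply nutrients.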